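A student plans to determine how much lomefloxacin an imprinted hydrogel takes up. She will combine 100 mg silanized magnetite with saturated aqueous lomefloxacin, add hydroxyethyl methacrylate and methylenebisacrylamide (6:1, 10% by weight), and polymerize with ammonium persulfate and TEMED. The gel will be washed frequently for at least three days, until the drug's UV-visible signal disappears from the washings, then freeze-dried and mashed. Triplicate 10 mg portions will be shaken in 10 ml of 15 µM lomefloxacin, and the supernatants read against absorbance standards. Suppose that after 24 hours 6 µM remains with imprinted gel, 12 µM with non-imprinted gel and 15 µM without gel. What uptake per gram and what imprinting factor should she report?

Uptake follows from the drug lost from solution. The gel-free control remains at 15 µM, so adsorption to the vessel and degradation in solution are negligible. The imprinted gel removes 9 µM from 0.010 litres, or 0.090 µmol per 0.010 g. The non-imprinted gel removes 3 µM, or 0.030 µmol, with the same mass.

Residual template deserves consideration, because clean washings do not prove that the polymer is empty, and mashing could expose trapped drug. However, template that stays bound merely makes some sites unavailable, which is a real property of the material as prepared. Template that leaks out raises the supernatant concentration and lowers the apparent uptake. Neither can create the imprinted gel's advantage. A release equivalent to 1 µM would mean that true uptake was about 10 µmol/g instead of 9, and several micromolar would be needed to alter the picture substantially. That is unlikely after days of washing a water-swollen network to an undetectable signal, particularly when the gel is taking up drug strongly from such a dilute solution. Shaking mashed imprinted gel in drug-free medium would check this easily.

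Fine polymer or magnetite particles could also add to the absorbance. Ordinary centrifugation or filtration should keep this small, and the drug-free gel sample would reveal any remaining background.

She should report an uptake of 9 µmol/g, about 3.2 mg/g, for the imprinted gel and 3 µmol/g, about 1.1 mg/g, for the non-imprinted gel, using 351 g/mol for lomefloxacin. The imprinting factor, defined as the ratio of these uptakes, is 3. The definition should be stated, since the ratio of distribution coefficients, 1.5 and 0.25 litres per gram, would be 6. These values apply per gram of dry composite after 24 hours at an initial concentration of 15 µM, and are not maximum binding capacities.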